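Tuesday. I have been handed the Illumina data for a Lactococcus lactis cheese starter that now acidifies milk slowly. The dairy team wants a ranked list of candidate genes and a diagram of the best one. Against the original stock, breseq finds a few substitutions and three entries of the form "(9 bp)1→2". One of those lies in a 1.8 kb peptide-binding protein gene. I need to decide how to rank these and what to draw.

Most people would sort by predicted protein damage and put the nine-base additions near the bottom, since they preserve the frame. But why would three unrelated sites gain exactly the same length? Lactococci carry active insertion sequences, many of which duplicate their target. My reads cannot bridge an element, and reads from its interior can map to copies elsewhere, so breseq may show me only the duplication. I will rank all three as probable gene interruptions.

To test that, I will compare nine bases with the target lengths of this strain's elements, then pull clipped reads and mates. Flanks leading into opposite element ends would mean insertion. Adjacent copies with unique sequence on both sides in one read would mean the table is literally right.

I will also run flanking PCR beside the original stock, with extension for several kilobases, and sequence both product ends, since duplication length cannot identify an element.

The diagram needs ancestral length plus element length plus one target length. A 1.2 kb element would make this gene about 3 kb. Until checked, my labels will say "inferred".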